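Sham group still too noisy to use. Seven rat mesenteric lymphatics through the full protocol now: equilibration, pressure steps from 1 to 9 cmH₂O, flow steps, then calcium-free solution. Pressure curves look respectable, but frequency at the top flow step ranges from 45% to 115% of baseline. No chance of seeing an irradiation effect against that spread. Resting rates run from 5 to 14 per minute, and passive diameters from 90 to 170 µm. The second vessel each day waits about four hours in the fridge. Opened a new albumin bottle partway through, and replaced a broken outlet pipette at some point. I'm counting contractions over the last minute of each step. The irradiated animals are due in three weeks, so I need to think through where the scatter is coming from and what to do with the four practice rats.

My best bet is that the flow stimulus varies between vessels, with the short counting window adding noise. Respectable pressure curves suggest the preparations are basically sound. Before using another rat, I'll reanalyse the seven recordings and plot the responses by date, marking pipette, valve count, albumin bottle and first or second vessel.

- The outlet pipette is the main suspect if responses shift at the replacement. A different resistance changes both flow and vessel pressure, and a narrower outlet raises pressure, which could explain the 115%. I'll check for diameter jumps at flow onset, then fit a resistance-matched pair and calibrate spares.
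- Counting certainly contributes, since one contraction is 20% at five per minute. I'll use mean intervals over the last three minutes, lengthening future steps to five, with no-flow baselines before and after.
- Segment length could separate responders from nonresponders. Healthy pieces with three or four valves often ignore gradients up to 4 cmH₂O, probably from low shear, so I'll standardise on two valves. If I need longer pieces, I'll pilot 1 mM luminal L-arginine to support NO production, though an enhanced response might mask an irradiation deficit.
- Diameter could matter a lot, because 90 versus 170 µm means nearly sevenfold different shear at equal flow. If the large vessels respond least, I'll narrow the size range and set flow by estimated shear.
- Fridge time is implicated if second vessels consistently respond less. In that case I'll use only fresh ones, or balance order across groups.
- Albumin comes last, unless resting rate or tone shifted with the bottle. One lot for the whole study settles it.

The first two practice rats will test the standardised setup, with the top flow step repeated three times per vessel and an acetylcholine check at the end. Poor repeats would point to the rig or counting, while tight repeats with differing vessels would point to size, handling or biology. The other two rats will go through the final protocol unchanged, with exclusion criteria fixed beforehand.

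If the spread persists, I'll make the pressure response primary and flow secondary, averaging vessels within each rat. Either way, I need fresh shams interleaved with the irradiated animals, so these seven stay as pilot data.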